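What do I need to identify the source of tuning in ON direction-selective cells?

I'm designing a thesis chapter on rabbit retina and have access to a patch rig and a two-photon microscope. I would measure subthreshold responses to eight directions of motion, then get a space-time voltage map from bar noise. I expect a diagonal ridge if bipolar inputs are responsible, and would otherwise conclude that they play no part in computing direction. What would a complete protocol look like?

Map the bipolar inputs one by one, measuring their shapes as well as their timing. A diagonal ridge detects a gradient in excitatory center kinetics. In simulated ON ganglion cells, however, size and surround differences create tuning with no identifying feature in the voltage map, and center size is almost as effective as kinetics. Inhibitory differences go unseen too. Even a clear ridge allows a spatial gradient alongside it.

1. Determine the preferred direction, then image glutamate release using regions small enough to avoid merging terminals.

2. In a few cells, record terminals where preferred motion enters and exits, using noise and flashes. Compare width, surround and kinetic differences with repeat variability to establish what you can resolve.

3. Start from settings that work in simulation: independent black or white bars, 20 µm wide, refreshed every 20–200 ms. Set them perpendicular to the preferred axis, and add other orientations to distinguish size from elongation. Continue until the two halves of the data give matching estimates.

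4. Average each terminal's response after bar onset in 20 ms bins. Take kinetics from the central position and the spatial profile from the response peak.

5. Regress each property on position along the preferred axis, accounting for cell and rabbit. A pure center size gradient predicts matching full-field flash responses, with longer motion responses on the exit side.

6. Try summing the fitted inputs to predict motion trials you held back. Calculate selectivity as ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from preferred. If the prediction matches, equalize one property at a time to estimate its share.

7. If the excitatory fields match, examine inhibition, synaptic weights and whether terminals are already tuned.

Book the microscope for the pilot first, and let the terminal recordings decide whether bipolar inputs contribute.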